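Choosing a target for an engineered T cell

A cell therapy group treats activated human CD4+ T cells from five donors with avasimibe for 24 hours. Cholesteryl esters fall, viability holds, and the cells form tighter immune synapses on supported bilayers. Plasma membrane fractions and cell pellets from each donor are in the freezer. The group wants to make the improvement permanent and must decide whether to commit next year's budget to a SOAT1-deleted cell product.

The usual approach takes ester depletion in healthy cells as proof that SOAT, the cholesterol-esterifying enzyme, controls the phenotype. Its flaw is that avasimibe also suppresses glucosylceramide synthase (GCS). In activated CD4+ T cells, it raises plasma membrane ceramide and lowers hexosylceramide roughly as much as the GCS inhibitor D-PDMP does. The group could spend a year deleting the wrong gene.

1. Measure hexosylceramide and ceramide in the stored membranes, and complete the panel with cholesteryl esters and free cholesterol. Sphingomyelin and phosphatidylcholine are no substitutes.

2. For each donor, divide the hexosylceramide/ceramide ratio under drug by that under vehicle, which cancels differences in membrane recovery. Values consistently below one suggest reduced GCS activity, even without a ceramide rise. Use D-PDMP as a benchmark only, since its own off-target effects make a matching phenotype inconclusive.

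3. Repeat the synapse assay with vehicle, avasimibe, pactimibe and eliglustat in parallel. The decision rests mainly on this step. Pactimibe inhibits SOAT while sparing GCS, and eliglustat selectively inhibits GCS. Use non-toxic doses of the SOAT inhibitors that deplete esters similarly.

4. Check enzyme activity by incubating 40 µg of lysate protein with 10 µM NBD-C6-ceramide and 2 mM UDP-glucose in 50 mM HEPES (pH 7.4), 25 mM KCl and 5 mM MnCl2 for 30 minutes at 37 °C. Extract the lipids, run thin-layer chromatography in chloroform/methanol/water (65:25:4), and quantify fluorescent glucosylceramide against vehicle and D-PDMP controls.

5. Choose the target. If pactimibe tightens synapses without changing sphingolipids and eliglustat has no effect, favour SOAT. If eliglustat works and pactimibe fails, favour GCS. If both work, both pathways may contribute. Confirm with a pilot knockout before committing funds.

The evidence for this second action of avasimibe is limited and pharmacological, so its relevance to synapses must be established in the group's own cells.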